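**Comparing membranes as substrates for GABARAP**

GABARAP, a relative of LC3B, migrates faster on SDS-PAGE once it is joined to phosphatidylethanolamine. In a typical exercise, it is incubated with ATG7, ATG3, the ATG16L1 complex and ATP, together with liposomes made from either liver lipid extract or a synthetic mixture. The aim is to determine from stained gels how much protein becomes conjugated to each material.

Sediment the liposomes, and count only the fast band in the pellet as product. An unfractionated sample also contains the soluble, AMPylated protein made by ATG7. With LC3B, this intermediate can share the mobility of the lipidated form, so a membrane that supports no conjugation may appear active. The evidence comes from LC3B with a TECPR1 ligase, and the extent of the problem for GABARAP must be measured.

Centrifuge each detergent-free reaction for 30 minutes at approximately 180,000 × g. Withdraw the supernatant completely, adjust both fractions to one final volume in sample buffer, and run matching volumes. Using background-subtracted intensities within the linear range, calculate:

**Conjugated GABARAP (%) = 100 × fast pellet band / total GABARAP in pellet and supernatant**

Process reactions lacking ATG3, liposomes or ATP in parallel. A fast soluble band that survives the first two omissions but vanishes with the third indicates AMPylation. Leaving out ATP is insufficient by itself, as it abolishes intermediate and product together.

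Finally, confirm with a fluorescent lipid tracer that both membranes sediment well. Poor recovery understates conjugation and calls for a longer spin or flotation.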